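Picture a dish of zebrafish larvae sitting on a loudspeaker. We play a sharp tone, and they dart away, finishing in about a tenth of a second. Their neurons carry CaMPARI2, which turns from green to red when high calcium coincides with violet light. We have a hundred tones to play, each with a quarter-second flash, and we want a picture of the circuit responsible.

A rushed map would make this circuit look feeble and different in every fish. You would have flashed at 250 milliseconds, imagining that the signal was already draining away. In fact, the indicator's readiness to convert is still climbing then. Start your flash 500 to 750 milliseconds after the tone, when the dart is long finished, and the hindbrain should stand out more clearly and dependably. Not every lab finds this, so sweep the onset from 250 to 1,000 milliseconds on your own rig, watching known auditory areas.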